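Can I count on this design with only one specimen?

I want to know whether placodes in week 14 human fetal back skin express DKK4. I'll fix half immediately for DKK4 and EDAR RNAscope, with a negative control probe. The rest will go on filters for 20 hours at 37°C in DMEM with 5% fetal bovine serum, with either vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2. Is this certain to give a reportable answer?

Best answer: It is the right design, though the induction isn't guaranteed in your tissue. At week 14, uncultured torso placodes stain for EDAR and show essentially nothing for DKK4. Your stimulated pieces are there to distinguish that real blank from a dead probe. The recipe produces strong staining in week 12 scalp, which makes it the best first choice for back skin, and your own stimulated sections will tell you whether it carries over.

If they stay blank too, the probe remains unvalidated, and you should check explant health, ligand activity and the assay. If the vehicle pieces stain faintly, don't count that as native expression. Scalp does this without added WNT, most likely as a response to being cultured.

Add E17 mouse back skin with a mouse probe for comparison, and proceed. Once you have signal in the stimulated pieces and none in EDAR-positive placodes from the immediately fixed half, leave the protocol alone and report DKK4 as below in situ detection for that age and site.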